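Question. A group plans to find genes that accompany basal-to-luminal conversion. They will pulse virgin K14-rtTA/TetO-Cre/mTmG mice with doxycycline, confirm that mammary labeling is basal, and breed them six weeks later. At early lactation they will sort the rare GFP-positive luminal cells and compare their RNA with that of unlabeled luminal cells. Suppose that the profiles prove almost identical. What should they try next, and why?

Model answer. The sorted population is defined by a switch whose off state has not been measured. Suppression commonly leaves some activity, and a response that needs very little can turn that trace into a full result. Bacteria illustrate this: they require so little biotin that an abundant but severely damaged biosynthetic enzyme can keep them growing.

The reporter is similarly undemanding, since a short spell of Cre expression turns a cell green for life. The group may therefore be comparing ordinary luminal cells with other ordinary luminal cells. They could waste money on deeper sequencing, or wrongly announce that converted cells lose all memory of their origin.

With this K14 driver, luminal cells can recombine during pregnancy without doxycycline, even though labeling in virgins is confined to basal cells. Leak is thus the probable source of the sorted cells. Before sequencing again, the group should collect induced and never-induced mice of the full genotype at identical stage and parity. They should count luminal clones per amount of epithelium and measure the labeled luminal fraction, treating each mouse as one replicate. Profiling is worth resuming only if induced mice exceed the background, and even that excess could reflect rare luminal cells labeled during the pulse.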